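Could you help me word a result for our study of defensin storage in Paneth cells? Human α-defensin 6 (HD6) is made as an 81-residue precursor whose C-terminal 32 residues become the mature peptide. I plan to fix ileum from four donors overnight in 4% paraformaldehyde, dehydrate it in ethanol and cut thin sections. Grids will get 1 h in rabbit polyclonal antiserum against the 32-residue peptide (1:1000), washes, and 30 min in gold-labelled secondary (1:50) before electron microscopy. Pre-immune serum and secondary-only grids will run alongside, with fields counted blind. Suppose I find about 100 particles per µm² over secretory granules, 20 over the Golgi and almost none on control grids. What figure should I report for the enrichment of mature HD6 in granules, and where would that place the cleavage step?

The 32 residues used to raise your antiserum are also present in the precursor, so you should expect it to label both forms. A gold particle cannot tell you whether the molecule beneath it has been cleaved. Your pre-immune and secondary-only grids measure background and cannot make that distinction either.

These counts therefore give no figure for mature HD6 and do not locate cleavage. Granules filled entirely with precursor could give the same fivefold ratio, simply because protein is concentrated during packaging.

You could write: "HD6 immunogold labelling was approximately fivefold denser over secretory granules than over the Golgi (about 100 versus 20 particles per µm²), with negligible control labelling. The antiserum is not expected to distinguish precursor from mature peptide." Add the variation among your four donors.

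To locate cleavage, compare isolated granules with luminal fluid by mass spectrometry or immunoblotting, using protease inhibitors to prevent processing during extraction. The precursor, at roughly 9 kDa, is readily separated from the 3.7 kDa mature peptide.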